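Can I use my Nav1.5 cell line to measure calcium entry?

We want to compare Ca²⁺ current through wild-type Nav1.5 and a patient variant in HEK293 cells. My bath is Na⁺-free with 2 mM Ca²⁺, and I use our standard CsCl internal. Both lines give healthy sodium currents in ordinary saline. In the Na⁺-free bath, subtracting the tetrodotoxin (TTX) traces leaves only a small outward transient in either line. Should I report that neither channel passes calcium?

Those recordings cannot establish that. Nav1.5 is slightly permeable to Cs⁺, and you have far more Cs⁺ inside than Ca²⁺ outside. Because TTX blocks the pore they share, what you have isolated is:

I(before TTX) − I(during TTX) = inward Ca²⁺ current + outward Cs⁺ current.

Whenever the second term is larger, real calcium entry is hidden. Potassium also permeates, so the remedy is an internal based on impermeant N-methyl-D-glucamine (NMDG⁺).

Mix 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, and bring it to pH 7.3 with HCl. Expect to need almost a mole of acid per mole of NMDG. If you overshoot, come back with Tris base. Reaching for CsOH, KOH or NaOH would put permeant ions back, as would using a sodium salt of ATP.

For the bath, use 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, taken to pH 7.4 with HCl. Measure both osmolalities and keep the internal a little lower. Give both lines identical solutions.

From a holding potential of −100 mV, apply steps from −90 to −25 mV, spaced 5 mV apart. Run them again in 10 µM TTX or more, subtract, and divide by capacitance. Compare the lines over the entire current–voltage curve.

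Look at cells individually before pooling them. If a difference current is still outward or reverses at a negative voltage, dialyse longer and make sure the recording is stable. The inward current you want should vanish when you hold at −50 mV, yet persist in 100 µM Ni²⁺ and 1 µM verapamil.

Masking is plausible in your cells, but the direct evidence is limited and comes from mouse myocytes at room temperature. You can test it by alternating Cs⁺ and NMDG⁺ pipettes on cells from the same passage.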